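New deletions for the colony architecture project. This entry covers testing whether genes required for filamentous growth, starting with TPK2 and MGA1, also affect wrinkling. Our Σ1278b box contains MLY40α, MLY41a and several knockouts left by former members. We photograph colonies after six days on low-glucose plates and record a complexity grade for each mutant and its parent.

1. Build knockouts in MLY41a after confirming intact RIM15 by sequencing. MLY40α harbors the nonsense mutation 1216G>T, which leaves its own colonies nearly unchanged but sharply amplifies mild tpk2Δ and mga1Δ phenotypes. Even the correct parental control misses this.
2. Relabel inherited MLY40α knockouts as rim15 double mutants, because their smoothness cannot be assigned to one gene.
3. When you need MATα, repair the allele and resequence first, so the deletion stands alone.
4. Grade against the same mating type, since our MATα strains have a smaller, unrelated tendency toward simpler colonies.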